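Observational fear experiments are meant to show how watching others helps a mouse learn. C57BL/6J mice that see a tone paired with shock acquire that fear more readily themselves. Yet housing them alone from the day before observation weakens their later learning, for reasons unknown.

Serum-killing assays ask whether probiotic E. coli would die in blood. A strain that is killed after growth in rich broth can multiply in the same serum after growth in minimal medium. This too is unexplained. In both cases, the living quarters help set the score in a later, uniform test.

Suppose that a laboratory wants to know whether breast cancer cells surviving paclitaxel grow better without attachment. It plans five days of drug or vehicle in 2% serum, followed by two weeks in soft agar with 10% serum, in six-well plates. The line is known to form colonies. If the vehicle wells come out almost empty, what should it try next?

Here too, a standard test follows a special upbringing, whose effects may linger. The treatment flask corresponds to the cage or broth, and the agar to the final challenge. Deprived controls could make survivors look transformed, or get a sound assay discarded.

In the colorectal line LS174T, five days in 3% serum leaves few or no colonies, despite 10% in the agar. The mechanism is unknown, and for breast cells this is only a suspicion. Split untreated stock between 2% and 10% for five days, then plate equal viable numbers together. If neither grows, check viability, the gel and the line. If only the 10% cells grow, preculture has lowered the baseline, and the drug experiment needs both serum-matched and full-serum controls.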